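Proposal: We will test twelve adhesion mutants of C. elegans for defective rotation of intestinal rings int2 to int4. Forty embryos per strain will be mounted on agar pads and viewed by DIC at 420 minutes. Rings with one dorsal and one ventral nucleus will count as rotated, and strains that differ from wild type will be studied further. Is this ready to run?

Review: Your conclusion concerns the movement of whole cells, but your evidence is the position of something inside them. An indicator that can be satisfied without the full process will make failures look like successes. In the worm germline, for instance, losing rskn-1 increases staining for activated MPK-1 kinase, although genetic tests show reduced output, possibly because RSKN-1 both relays and restrains the signal.

Nuclear position is your equivalent of that stain. Nuclei can lie dorsal and ventral while their cells remain left and right, which makes the almost fully penetrant defect of netrin mutants look minor. You could discard your best strain, and following up the hits would never recover it.

Please revise the primary screen to use an intestinal membrane reporter, with a general membrane reporter in another colour. Take confocal stacks at 395–440 minutes and reslice across each ring. Set the midlines by the ventral neurons and the hypodermis between the dorsal muscle quadrants. Accept rotation only when both cell boundaries have moved the same way, leaving one cell dorsal and one ventral. To catch reversed turns, follow left/right identity from before 340 minutes, about every eight minutes.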